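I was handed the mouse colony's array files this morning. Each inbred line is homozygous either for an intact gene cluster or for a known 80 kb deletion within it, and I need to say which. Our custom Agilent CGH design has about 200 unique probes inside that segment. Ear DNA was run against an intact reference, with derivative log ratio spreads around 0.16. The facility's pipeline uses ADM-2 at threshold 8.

Is there any reason to change the pipeline? I would worry about threshold 8 if I were searching for single-copy changes across a handful of probes. Those often score only a little over 6, so a stricter setting can drop them while keeping long, shallow artifacts.

Here the segment has 200 probes, and an affected line lacks both copies. Its signal should fall towards background, with log2 ratios well below −1. The score goes roughly as the absolute mean times the square root of the probe count, divided by noise. Even a mean of −1 would give nearly 90, so nothing I need is close to the threshold.

I will run the pipeline unchanged and view the cluster in each line. A deep loss matching the known boundaries means deleted, and a flat profile near zero means intact. I will compare the assignments with the colony records and settle any disagreement with our ordinary genotyping PCR. Then I can send the table.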